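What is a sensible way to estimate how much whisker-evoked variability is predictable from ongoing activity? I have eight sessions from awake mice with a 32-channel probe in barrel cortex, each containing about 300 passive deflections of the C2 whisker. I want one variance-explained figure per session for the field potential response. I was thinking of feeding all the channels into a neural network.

Start with one channel near layer 4 and tune its synchronization band. More channels are unlikely to add anything, and current source density predictors can do worse.

Synchronization is normally measured as 1–5 Hz power divided by 1–50 Hz power. That definition was inherited from anesthesia and misses faster changes during waking. Fitting the numerator can raise variance explained by roughly half, whereas no network can restore what a narrow ratio discarded.

Lock away 30% of each session. Summarize the initial 25 ms of response, relative to onset voltage, with two principal components. Predict their weights from the two-second prestimulus ratio and voltage level (the last 10 ms averaged, minus the average from 1000 to 200 ms before onset). A support vector machine that classifies weight quintiles and outputs their means works.

Use five-fold cross-validation to compare lower limits from 1 Hz and upper limits spanning 5 to at least 40 Hz. Report the winning band with its test score, 1 − (summed squared error / summed squared deviation from the mean response). The evidence covers few animals, so check that your gain over 1–5 Hz exceeds two resampling standard errors and that shuffling abolishes prediction.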